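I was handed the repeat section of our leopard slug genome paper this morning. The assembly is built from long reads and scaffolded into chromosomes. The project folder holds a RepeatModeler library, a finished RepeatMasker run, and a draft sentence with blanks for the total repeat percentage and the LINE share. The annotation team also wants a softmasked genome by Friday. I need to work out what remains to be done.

Copying RepeatMasker's total could leave out most tandem sequence, since long satellites can escape both programs. The gap could be a quarter of the assembly or very little. Evidence is sparse, so I must measure it.

I will hardmask interspersed repeats in a copy, run Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`), and merge its hits with RepeatMasker's as zero-based intervals. That union, divided by assembly length, gives my total, and the same union softmasks the original. For LINEs, I will add HiTE and quote a range, even if the interspersed totals agree.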